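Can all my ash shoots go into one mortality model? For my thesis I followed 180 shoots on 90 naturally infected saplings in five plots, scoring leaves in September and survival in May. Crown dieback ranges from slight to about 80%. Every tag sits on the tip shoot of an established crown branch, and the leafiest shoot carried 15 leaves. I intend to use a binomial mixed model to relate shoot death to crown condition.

Yes, they can go in together. The thing that would make me hesitate in an ash survey is a change in the kind of shoot sampled as crowns deteriorate. When little crown remains, surveyors often end up tagging vigorous collar sprouts with more than 20 leaves. Those can show much less necrosis and mortality than ordinary shoots, which makes badly affected trees appear healthy unless the sprouts are analysed separately.

Your tags are all on established crown branches, and your maximum is 15 leaves. You have therefore sampled comparable growth across the whole range of dieback, and there is no reason to split the data by vigour.

Go ahead with the binomial model, using a logit link and random effects for sapling and plot. Use crown condition as a predictor, along with tree cover, leaf necrosis and defoliation if you recorded them. As usual, code shoots killed by girdling below the annual growth as missing, because the infection may not have come through their own leaves. Report the crown effect as an odds ratio with its confidence interval.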